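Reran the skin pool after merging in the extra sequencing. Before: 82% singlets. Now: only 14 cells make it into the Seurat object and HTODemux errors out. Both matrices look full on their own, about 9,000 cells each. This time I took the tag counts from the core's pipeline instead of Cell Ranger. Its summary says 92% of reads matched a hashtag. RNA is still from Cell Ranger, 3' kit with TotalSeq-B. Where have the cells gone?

Your cells are almost certainly still there, under mismatched barcodes. On 3' beads, the oligos capturing TotalSeq-B and mRNA carry different versions of the cell barcode. Cell Ranger translates between them, but the core's pipeline probably didn't, leaving 14 chance matches.

Find your chemistry's table in Cell Ranger's barcodes/translation folder (3M-february-2018.txt.gz for v3 and v3.1), and use it to rename the tag matrix's columns. Match any "-1" suffixes and intersect again. The overlap should jump to thousands, and HTODemux should run.

If it stays tiny, check that both matrices came from the same 10x lane. If tag counts are very low, ask whether the core filtered on untranslated RNA barcodes, and request unfiltered counts. Failing that, rerun Cell Ranger with all the RNA and hashtag FASTQs together.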